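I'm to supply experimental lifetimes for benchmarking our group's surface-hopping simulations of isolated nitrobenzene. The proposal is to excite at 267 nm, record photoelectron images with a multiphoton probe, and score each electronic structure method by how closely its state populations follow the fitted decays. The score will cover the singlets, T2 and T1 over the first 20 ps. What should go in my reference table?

The entry that could spoil the ranking is T2. If I see no signal and enter "shorter than the instrument response," I'll penalize every simulation that holds population there, possibly including the right one. Dissolved nitrobenzene has an absorption step of around 4–6 ps that multiphoton imaging of the gas doesn't register, although it picks up the singlets. I doubt that solvent alone is responsible, since a similar timescale appears in gas-phase electron diffraction.

So the table needs broadband transient absorption behind it.

First, I'll keep the pump at 267 nm and probe 340–750 nm, using about 10 mM nitrobenzene in hexane and then in isopropanol.

Second, I'll fit the spectra globally, testing whether the fall at 340–475 nm and the growth at 575–750 nm have one rate.

Third, I'll inspect the band shapes. Theory favors T2-to-T1 transfer, but cooling or structural relaxation inside T1 hasn't been excluded. Shifting or narrowing sends me to a cooling model first. Fixed shapes with matched kinetics make a missed intermediate my working explanation. With no extra component, quick T2 decay would remain credible.

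Fourth, if an intermediate is favored, I'll request its ionization channels, since it might prefer a cation state that our probe can't access. Only if the calculation agrees will I pursue an extreme ultraviolet measurement at high binding energies. I can't count on that restoring the step.

Finally, I'll separate the entries by phase. The slowest component runs from around a hundred picoseconds in the gas to beyond a nanosecond in hexane, so solution numbers can't be numerical targets for an isolated molecule.

I'll score the femtosecond singlet decay against the imaging and use the absorption as a qualitative check on later stages. No method will lose points merely for predicting a picosecond step that the images lack.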